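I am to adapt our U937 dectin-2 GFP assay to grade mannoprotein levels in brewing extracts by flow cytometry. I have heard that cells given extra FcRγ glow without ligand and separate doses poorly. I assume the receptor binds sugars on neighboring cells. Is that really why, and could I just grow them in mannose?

Extra FcRγ does raise brightness, sensitivity and baseline while nearly halving dose information. Recognition of cellular glycans is a likely explanation for the baseline, though serum glycoproteins or spontaneous signaling could also account for it. Mannose lowers the baseline, but it inhibits ligand responses too and hasn't been shown to restore information.

I'll titrate extract on lines with and without extra adaptor and bin GFP. Maximizing H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, with H = −Σp log₂p, gives me channel capacity. I'll grade the extracts with whichever line scores higher.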